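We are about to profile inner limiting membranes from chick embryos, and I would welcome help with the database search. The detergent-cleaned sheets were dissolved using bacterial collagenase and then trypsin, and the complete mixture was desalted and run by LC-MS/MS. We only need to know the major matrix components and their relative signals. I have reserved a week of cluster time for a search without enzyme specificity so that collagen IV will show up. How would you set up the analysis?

A protein can yield a large peak area from only a small part of its sequence. Collagen IV loses its helical peptides to collagenase, yet it stays prominent in tryptic searches of complete basement membrane digests. Its surviving NC1 domains are the presumed reason. You therefore probably do not need the nonspecific search, which would greatly enlarge the search space to rescue a protein that should already be visible.

Run a trypsin-specific search first and quantify by peptide area. Drop the cellular contaminants, total what remains, and report 100 × protein area / matrix total for every chain and family.

Next, confirm that collagen IV sits among the main components and that α1:α2 is in the neighborhood of 2:1, judging the scatter from replicates. It need not rank first, and patchy coverage is no cause for alarm. If its area is small, look at the NC1 peptides and check whether the sheets really dissolved.

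Support for this pattern is limited and comes from human retinal vessels, so examine one chick file before releasing your cluster booking. Even a strong signal may understate the actual collagen content.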